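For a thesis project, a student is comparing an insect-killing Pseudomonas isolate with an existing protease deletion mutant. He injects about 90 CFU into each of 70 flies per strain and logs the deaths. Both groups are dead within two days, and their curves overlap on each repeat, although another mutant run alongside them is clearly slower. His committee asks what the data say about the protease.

Each death results from cells being delivered and then escaping host defenses. Delivery is approximately Poisson with mean m. If each cell independently establishes a lethal infection with probability p, successful founders average mp, and survival is S = exp(−mp).

A mutant retaining a fraction r of that ability has survival exp(−rmp) = S^r. When S is vanishingly small, S^r is also negligible unless r is tiny. Thus a severe mutant can stand out while a mild one stays hidden. At S = 0.10, however, r = 0.5 gives about 32% survival. This model is a simplification, so locate that region experimentally.

The student should dilute threefold at a time to reach 90–95% wild-type mortality, then test the strains there and at triple that dose. He should verify inocula by plating, follow the flies for about four days, and apply a log-rank test at each dose.

Delivery also sets a lower limit, since exp(−m) of flies receive nothing. That is negligible at 10 CFU but 5% at 3 CFU. For now, the protease's role remains unresolved.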